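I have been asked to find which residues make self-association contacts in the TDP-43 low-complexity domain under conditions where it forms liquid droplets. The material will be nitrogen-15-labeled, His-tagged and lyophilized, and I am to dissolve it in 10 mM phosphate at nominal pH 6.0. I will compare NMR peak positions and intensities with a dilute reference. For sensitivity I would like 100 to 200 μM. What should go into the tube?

My instinct is to load more protein, but with this preparation that takes me away from the state I want. Droplets at 40 μM are a few micrometers wide and fuse. At 100 μM they are submicrometer and do not. At 200 μM there is still no clear fusion, and turbidity drops to roughly the 20 μM level. Diluting that sample to 100 μM makes it cloudier within a couple of minutes. I could easily mistake a clear tube for an underloaded one and waste labeled protein.

First, I will make 40 μM and image it after 5 min at 25 °C. That is my benchmark for size and fusion. Every stronger sample goes under the microscope too, and none gets extra powder before I have looked at a weaker one.

If I need 100 μM, yeast RNA at a final 20 ng/μL gives fusion within minutes. But aggregation would start no later, and I would be mapping a protein–RNA system. My question concerns the protein alone, so I will leave RNA out.

For a concentrated sample that fails to fuse, I will measure its final pH and the benchmark's with a microelectrode. Acid carried in with the powder might be lowering the pH, though that is only a possibility. If the readings differ, I will remake the concentrated sample to match and compare the two at the same age. If fusion returns, I can keep that concentration and control the pH. If it still fails at matched pH, I will prepare fresh samples in successive halvings and take the one that fuses best.

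I also cannot swap buffers casually, since this domain gives very few droplets at 70 μM in 20 mM MES at pH 5.5.

I will book the spectrometer assuming 40 μM in phosphate, and go higher only with a sample I have seen fuse.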